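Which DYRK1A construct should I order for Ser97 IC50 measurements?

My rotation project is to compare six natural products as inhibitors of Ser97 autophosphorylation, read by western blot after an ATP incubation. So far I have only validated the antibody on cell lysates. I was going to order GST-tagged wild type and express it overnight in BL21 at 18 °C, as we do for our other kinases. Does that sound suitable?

Order Y319E instead (Y319D also works), in a cold-shock vector, and induce at 6 °C for 24 hours with 1 mM IPTG. Keep the purification cold too.

Ser97 phosphorylation is a one-time folding event, and phosphatase treatment won't let mature protein repeat it. Simply growing wild type colder gives you a faint band that ATP doesn't strengthen. The mutation supplies a stand-in for the activation-loop phosphotyrosine that appears to be needed beforehand. Avoid the corresponding Tyr321 changes, which cause aggregation. Run cold-expressed wild type alongside initially, and expect only the mutant to gain p-Ser97 with ATP.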